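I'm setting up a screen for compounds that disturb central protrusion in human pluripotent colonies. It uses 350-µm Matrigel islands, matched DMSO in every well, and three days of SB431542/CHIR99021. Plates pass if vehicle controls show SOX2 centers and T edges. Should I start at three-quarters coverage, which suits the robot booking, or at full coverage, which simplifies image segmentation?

Solvent differences won't create false hits, since DMSO is matched throughout.

What bothers me is that my pass criterion sits upstream of the event I'm screening. Anything that breaks in between goes unseen. It reminds me of drugs dried with cellulose, which score well on solubility but release slowly, probably from being lodged in the matrix. My controls could likewise pass without protruding, leaving inhibitors nothing to inhibit, and I'd call them inactive.

Full coverage invites exactly that, because confluent islands mainly form domes while usually keeping the expected markers. I'll start at three-quarters, within the window from about half covered to not quite full, using 10 µM SB431542 and 3 µM CHIR99021. Overgrown plates get reseeded with fewer cells, and a plate passes only when its day-three controls, seen side-on, rise locally from a flat base.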